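A process often works best at an intermediate setting, because forcing it also encourages whatever competes with it.

In rolling circle DNA amplification, uracil can be built into the product and cut out to make sites for a fluorescent dye. Plenty of uracil gives more light early, yet very little can be brighter after several hours. Crowded dyes probably dim one another.

When flowing droplets are cured into gel beads, extra initiator powder ought to secure the cure. A powder that is mostly surfactant can instead give small, uneven beads, probably by turning a regular drip into a jet.

The chemistry differs, but in each case one control changes two things.

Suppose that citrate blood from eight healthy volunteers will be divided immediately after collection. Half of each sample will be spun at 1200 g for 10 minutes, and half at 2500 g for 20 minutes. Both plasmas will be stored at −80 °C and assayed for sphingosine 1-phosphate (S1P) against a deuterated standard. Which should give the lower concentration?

One treatment is much more forceful, so ask whether its unwanted effects could outgrow its benefit.

| Control | Intended effect | Suspected side effect |
|---|---|---|
| Uracil fraction | More dye sites | Quenching |
| Initiator powder | Surer curing | Jetting |
| Spin force and time | Fewer S1P-rich platelets | S1P release from packed red cells |

Considering platelets alone, you would predict less S1P after the harder spin, and might mistake the opposite result for an assay fault.

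In citrate plasma, 2000 g or more for 20 minutes can actually lift S1P slightly. Findings vary among laboratories, as does platelet removal, so make the prediction conditional.

- Count platelets in both plasmas before freezing.
- If both are well cleared, expect the 1200 g plasma to read somewhat lower.
- If it retains many platelets, it could read higher.
- Check the direction by calculating the geometric mean of the donors' moderate-to-hard ratios, with a confidence interval.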